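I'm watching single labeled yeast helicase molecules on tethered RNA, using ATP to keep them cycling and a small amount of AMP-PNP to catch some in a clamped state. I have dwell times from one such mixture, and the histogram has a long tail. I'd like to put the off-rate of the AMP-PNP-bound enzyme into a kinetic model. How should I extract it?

First repeat the measurement at three or more AMP-PNP:ATP ratios, keeping their sum constant, and with ATP alone. Fit two exponentials per condition, letting the tail's weight and lifetime vary independently, and correct for bleaching. Your present tail might reflect nucleotide swapping: EF-G on ribosomes seems to end analog stalls by acquiring GTP in place, so extra analog stretches them severalfold. Your helicase may differ. If only the weight grows, the inverse lifetime is a reasonable off-rate. If the tail also lengthens, your model probably needs an exchange step.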